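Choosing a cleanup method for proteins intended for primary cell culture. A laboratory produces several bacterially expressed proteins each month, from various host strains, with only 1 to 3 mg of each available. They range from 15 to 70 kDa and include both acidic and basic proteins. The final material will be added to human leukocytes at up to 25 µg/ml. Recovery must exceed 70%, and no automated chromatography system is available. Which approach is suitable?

Triton X-114 phase separation is the best default for soluble proteins. It works largely independently of charge and size, needs only a microcentrifuge, and removes lipoproteins as well as LPS. Lipoproteins activate leukocytes and are present even in endotoxin-free strains.

1. Adjust the protein to 0.5 to 1 mg/ml, add detergent to 1%, and mix for 30 minutes at 4°C.
2. Warm to 37°C for ten minutes, then spin warm at 16,000 g for ten minutes.
3. Keep the upper phase and repeat once or twice. Back-extracting the detergent phase with buffer improves recovery.
4. Use a detergent-removal spin column, sterilise through a small low-binding filter, and quantify by BCA, since Triton distorts A280.

Recovery above 70% is realistic, but pilot each protein with about 200 µg and confirm its activity. Aim for under 1 EU/mg, equivalent to 0.025 EU/ml at the top dose, using an endotoxin assay with a spike control. Because endotoxin assays miss lipoproteins, also compare treated and untreated protein at matched concentrations on THP-1 reporters with added TLR4, MD2 and CD14. Reporters low in CD14 may barely register these contaminants despite detecting synthetic TLR2 ligands well. Check leukocyte viability with processed buffer.

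For hydrophobic or detergent-sensitive proteins, polylysine or polymyxin spin resins are better, although they can retain acidic proteins and may leave some lipoprotein. Polymyxin is worth trying even with endotoxin-free strains, where it can strongly reduce immune stimulation, perhaps because lipoproteins follow the modified LPS onto the resin. Anion-exchange spin columns in flow-through mode suit basic proteins. If innate activation is itself the readout, confirm key findings with mammalian-expressed material.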